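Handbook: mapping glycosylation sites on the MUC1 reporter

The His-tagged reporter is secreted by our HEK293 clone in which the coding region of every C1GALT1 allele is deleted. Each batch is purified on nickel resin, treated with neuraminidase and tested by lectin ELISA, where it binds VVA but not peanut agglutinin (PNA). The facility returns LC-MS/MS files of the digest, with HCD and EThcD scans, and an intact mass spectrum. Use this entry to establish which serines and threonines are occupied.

1. Search with Tn (HexNAc, +203.0794 Da) as the only glycan, variable on serine and threonine, because this clone has no core 1 synthase gene. Hex1HexNAc1 (+365.1322 Da) needs adding when cells lack only the chaperone COSMC. Those cells keep C1GALT1 and may make a little core 1 that PNA misses, although labs report mixed results and you should check any such line by MS. Our deletion leaves no enzyme to supply that residual activity.

2. Allow as many modifications per peptide as there are serines and threonines. A lower cap would lose the most heavily occupied repeats.

3. Inspect m/z 274.092 and 292.103 to confirm that the neuraminidase worked. If these ions are absent, leave sialylated forms out.

4. Assign positions from the EThcD scans, since HCD tends to strip the sugar from the peptide. Mark a site as ambiguous when no fragment separates it from its neighbor.

5. Verify the batch against its intact mass as usual. Expect a ladder spaced by about 203 Da, and file it with the site map.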